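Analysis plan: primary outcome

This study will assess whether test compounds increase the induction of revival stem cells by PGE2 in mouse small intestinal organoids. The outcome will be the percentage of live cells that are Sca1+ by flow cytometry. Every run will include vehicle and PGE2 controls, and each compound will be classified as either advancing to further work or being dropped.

Classification will use Day 1 pretreatment, with all controls matched for age. Day 3 dosing misses the enhancement produced by 500 µM melatonin on Day 1, although PGE2 alone remains active. A passing PGE2 control will therefore not validate a late negative. Other compounds may differ in timing, so this is a precaution for them. Day 1 melatonin plus PGE2 will be the reference. A compound will advance if its combined effect with PGE2, relative to vehicle, exceeds the summed individual effects. Compounds tested only late will be retested early before exclusion.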